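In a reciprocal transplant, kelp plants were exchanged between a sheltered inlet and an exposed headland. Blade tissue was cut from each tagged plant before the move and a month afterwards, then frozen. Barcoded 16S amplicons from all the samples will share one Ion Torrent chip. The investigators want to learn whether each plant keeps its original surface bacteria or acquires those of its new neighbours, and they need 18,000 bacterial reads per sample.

Chloroplasts carry their own 16S genes, which many bacterial primers amplify, whatever instrument reads the product. If an extract holds B bacterial and C chloroplast copies that amplify about equally, the chloroplast fraction is f = C/(B + C). A total of N reads therefore contains N(1 − f) bacterial reads. Each step follows from raising B relative to C.

C rises when host cells break, as they do under a swab or homogenizer. Detachment should therefore be chemical, which can help even with frozen material. Thaw the tissue, discard holdfasts and growth zones, and cut 1.5–5 g into similar pieces.

B stays small in plain buffer because biofilm holds the bacteria. Thus, immerse the pieces in sterile phosphate-buffered saline with 1% of the detergent–enzyme product BFR Peroxyvir, shaking at 180 rpm and 25 °C for two hours.

Algal fragments contribute to C but sediment faster than bacteria. Remove them at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C. DNA from burst bacteria will not pellet, so any substitute cleaner needs a pilot.

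Bead-beating soil kits can raise C again, so extract the pellet without beads. Moreover, B counts only if it amplifies, and kelp alginate inhibits PCR. Purity consequently outranks yield, making QIAamp Fast DNA Stool the first choice. Amplify undiluted, tenfold-diluted and hundredfold-diluted extract, and purify further if only dilutions work.

Finally, solve for depth: N = 18,000/(1 − f). If f is 0.1, allow 20,000 reads.

This reasoning does not establish which preparation gives the truest abundances, and experience covers few species. Compare preparations on triplicate pieces by f, bacterial reads and the fraction of taxa common to all replicates. Confirm detachment with SYTO9 staining where host fluorescence allows, and sequence reagent blanks, because contaminants matter more when B is small.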